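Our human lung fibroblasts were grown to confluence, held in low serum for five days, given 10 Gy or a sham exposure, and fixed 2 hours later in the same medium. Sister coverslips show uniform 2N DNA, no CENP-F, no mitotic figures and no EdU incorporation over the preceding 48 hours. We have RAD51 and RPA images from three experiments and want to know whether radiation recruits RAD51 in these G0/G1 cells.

Subtract the matching sham value from the irradiated value in each experiment, using the images you already have. Score about 200 nuclei per condition and calculate:

Induced fraction = positive fraction after irradiation − positive fraction after sham exposure.

To see why this suffices, consider where a positive 2N nucleus can come from. Its foci may be spontaneous, may have been induced while it was in G0/G1, or may reflect damage to a G2 or mitotic parent that divided before fixation. Subtraction removes the spontaneous part and leaves the other two. In a growing culture, separating those would require a parallel set with mitosis blocked from before irradiation until fixation.

Here, two days without EdU incorporation, together with the absence of 4N, CENP-F-positive and mitotic cells, verifies that the culture is not dividing. The inherited part is therefore effectively zero, and nocodazole would add nothing.

Report any reproducible excess as recruitment in G0/G1, and check the RPA images for supporting signs of resection. Foci alone do not demonstrate completed recombination.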